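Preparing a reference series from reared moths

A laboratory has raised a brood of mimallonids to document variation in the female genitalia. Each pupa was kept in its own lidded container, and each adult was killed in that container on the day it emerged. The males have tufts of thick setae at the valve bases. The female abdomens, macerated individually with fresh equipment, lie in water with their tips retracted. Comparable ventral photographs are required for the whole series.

Use the routine sequence for this material. Clean each abdomen, extend the softened segments, stain lightly and photograph in a consistent orientation. That sequence needs changing when a female may have mated, because extension can dislodge pouched setae that apparently came from her partner. Such specimens are imaged while retracted, and their pouch contents are saved. Here, every female was isolated from pupation until death and could have received nothing from the males, however readily their tufts shed. Ordinary care with the membranes and apophyses is sufficient.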